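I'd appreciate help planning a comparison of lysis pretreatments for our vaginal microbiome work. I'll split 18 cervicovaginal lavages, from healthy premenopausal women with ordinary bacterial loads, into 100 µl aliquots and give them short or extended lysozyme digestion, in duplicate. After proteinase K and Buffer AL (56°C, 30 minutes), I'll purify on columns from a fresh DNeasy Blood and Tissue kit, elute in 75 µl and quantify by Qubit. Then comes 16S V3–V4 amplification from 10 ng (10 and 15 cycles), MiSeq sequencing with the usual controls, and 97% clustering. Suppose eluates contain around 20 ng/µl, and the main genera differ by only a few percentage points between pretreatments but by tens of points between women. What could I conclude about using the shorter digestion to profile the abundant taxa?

Splitting each lavage lets every woman serve as her own comparison, and the duplicates show how much variation comes from processing alone. If the short digestion left a substantial share of cells that longer treatment could open, extending it should consistently raise the proportions of thick-walled organisms, such as Lactobacillus, in mixed communities. Shifts of only a few percentage points mean that any such effect is small beside the differences between women.

Could reagent DNA be making the two treatments look alike? That would require bacterial template to be scarce enough for background to compete. Your eluates hold roughly 1.5 µg of DNA each. Much of that may be human, but even a 1% bacterial share would be about 15 ng, or millions of genomes, far above ordinary kit contamination. A dominant shared background would also make the women resemble one another, whereas they differ by tens of points. Contamination therefore cannot reasonably explain the agreement.

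I would report the paired difference for each main genus alongside the variation between duplicates, and show Bray–Curtis distances within and between women. Aliquots should group by donor, with little separation by pretreatment.

You could conclude that the shorter digestion gives essentially the same profile of abundant taxa as the extended one and preserves the differences between women. It is a sound choice for this purpose, so use it consistently across the study.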